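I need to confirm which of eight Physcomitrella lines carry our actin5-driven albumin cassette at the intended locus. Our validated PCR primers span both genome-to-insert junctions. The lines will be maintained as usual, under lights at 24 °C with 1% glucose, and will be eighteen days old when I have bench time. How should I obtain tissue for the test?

Leftover plasmid often raises fears of false positives, but it won't give products across your genomic junctions.

Your medium includes a growth supplement, and those can change a culture's output without making it look unwell. Indeed, 1% sugar can remove most actin5-driven protein from illuminated moss by that age, for reasons unknown. For production, one grows without sugar and tests auxin, which induces similar filaments but raises yield.

To mislead you, however, that loss would have to affect what you measure. You are asking where a piece of DNA sits, and it sits there however little albumin accumulates. Take a small tuft from each routine culture, blot it dry and extract genomic DNA. Run both junction reactions with wild-type and no-template controls, and keep the lines that give both expected bands.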